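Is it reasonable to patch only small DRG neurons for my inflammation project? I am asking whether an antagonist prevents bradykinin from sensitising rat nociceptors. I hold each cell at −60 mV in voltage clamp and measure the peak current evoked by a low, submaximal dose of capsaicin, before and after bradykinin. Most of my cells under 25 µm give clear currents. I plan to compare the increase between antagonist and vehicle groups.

Yes, stay with small cells. They cause trouble when the outcome is the minimum virtual sodium conductance for repetitive spiking, because they start near the tipping point and inflammation can lower that value only a little. You are measuring a submaximal capsaicin current under voltage clamp, so closeness to repetitive firing does not limit your signal, and the current has room to grow. Small neurons are also where capsaicin responses are most common. Compare each cell's change between antagonist and vehicle as planned, with repeated capsaicin applications without bradykinin to track desensitisation.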